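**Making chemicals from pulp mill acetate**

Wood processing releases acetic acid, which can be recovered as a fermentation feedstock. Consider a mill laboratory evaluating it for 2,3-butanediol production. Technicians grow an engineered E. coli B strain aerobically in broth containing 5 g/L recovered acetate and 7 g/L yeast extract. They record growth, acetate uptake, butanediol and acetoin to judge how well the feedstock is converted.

A quick yield calculation would credit acetate with diols that may come almost entirely from the extract. Subtraction exposes this error, but real conversion requires reformulating the broth.

Use buffered minerals, trace metals and B vitamins with the acetate, and replace the extract with a single initial addition of 0.88 g/L aspartate. Prefer a host lacking ldhA and adhE, despite the aerobic conditions. Summing both products, calculate (diols with acetate − diols without) / acetate consumed. Because experience is limited to E. coli W, confirm the dose by titrating aspartate upward from zero.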